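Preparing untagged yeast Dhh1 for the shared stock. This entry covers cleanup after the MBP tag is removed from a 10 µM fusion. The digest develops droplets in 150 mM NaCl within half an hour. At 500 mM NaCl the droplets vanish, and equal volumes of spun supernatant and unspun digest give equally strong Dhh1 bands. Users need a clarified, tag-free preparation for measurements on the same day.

Salt and a spin lose protein when condensates resist salt, as those of Edc3 and Pat1 do even at low protein concentrations. Those call for early arginine. Here the matching bands show that salt releases the Dhh1, so follow the usual procedure.

1. Bring the fresh digest to 500 mM NaCl promptly, because older condensates dissolve less readily.
2. Spin and keep the supernatant, which holds the protein.
3. Run gel filtration in the same salt, since lowering it can restore the droplets.
4. Pool the Dhh1 fractions and measure that day.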